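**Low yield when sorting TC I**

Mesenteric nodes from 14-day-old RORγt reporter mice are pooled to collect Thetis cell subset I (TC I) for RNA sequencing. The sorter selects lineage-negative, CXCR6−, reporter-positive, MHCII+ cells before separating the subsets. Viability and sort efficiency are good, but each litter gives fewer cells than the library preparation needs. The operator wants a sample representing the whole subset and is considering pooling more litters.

Sort TC I as lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, and accept them with or without reporter fluorescence.

**Cause:** TC I have the weakest RORγt expression among Thetis cells. Demanding a signal sends up to half of them to waste and biases the library towards the brighter cells. Extra litters would preserve that bias. An RORγt-Cre lineage label will not retrieve most of the lost cells.

**Remedy:** Retain the live, singlet, CD45, lineage and CXCR6 gates. Delete the reporter gate from the hierarchy. Use the position of reporter-positive TC I to guide an MHCII-high gate, then draw NCAM1+ against a control containing every stain except NCAM1. This last boundary keeps conventional dendritic cells out. Collect everything inside it.

**Verification:** Around 40–50% of collected cells should be as dark in the reporter channel as cells from a mouse without the reporter. A uniformly positive sample suggests that a parent gate still uses RORγt.

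**Caution:** This proportion is established for only one reporter in two-week mesenteric nodes. On your first sort, sequence the two fractions separately to confirm their identity.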